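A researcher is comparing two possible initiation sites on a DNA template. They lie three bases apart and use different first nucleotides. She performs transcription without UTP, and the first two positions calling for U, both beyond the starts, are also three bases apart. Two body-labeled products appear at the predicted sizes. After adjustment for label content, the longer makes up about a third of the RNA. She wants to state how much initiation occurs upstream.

Question 1. What can she report from this gel?

Answer. She can report an upstream share between zero and about a third. Withholding UTP may not halt every polymerase. Downstream transcripts that continue to the second stop gain three nucleotides, making them as long as upstream transcripts ending at the first.

Question 2. Which experiment most directly reveals this?

Answer. She should supply the downstream start's nucleotide with a γ-32P label, retained only at the 5′ end. Its appearance in the longer product identifies read-through. She must omit phosphatase and run an inactive-enzyme control for label transfer by kinases. Detecting the upstream start's label alone would leave a mixture possible.

Question 3. How does she correct the share?

Answer. She takes the long-to-short ratio, r, from that experiment. With L and S as the long and short body-label signals per labeled phosphate under matching conditions, and each band adjusted as before, the share is (L − rS)/(L + S) if both long RNAs carry equal label. Otherwise, U = L − rSn/m, where n and m count labeled phosphates in read-through and upstream RNA, and the share is U/[U + S(1 + r)]. Both forms assume similar turnover and negligible further read-through.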